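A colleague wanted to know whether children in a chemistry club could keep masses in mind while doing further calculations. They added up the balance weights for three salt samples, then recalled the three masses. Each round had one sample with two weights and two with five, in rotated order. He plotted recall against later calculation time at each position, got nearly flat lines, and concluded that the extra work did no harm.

That conclusion is premature. Children recall multi-step totals worse, even though calculating a total adds nothing to its own wait. His fixed mix gave the easier, two-weight totals longer waits, which could cancel out real forgetting. He should rerun with each sample's number of weights chosen independently, letting the mix vary. He should then compare delays only at matching position and own calculation length, and fit separate logistic terms for own length and later long calculations, alongside child, position and session. The cost's size with weights is unknown, so he must estimate it.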